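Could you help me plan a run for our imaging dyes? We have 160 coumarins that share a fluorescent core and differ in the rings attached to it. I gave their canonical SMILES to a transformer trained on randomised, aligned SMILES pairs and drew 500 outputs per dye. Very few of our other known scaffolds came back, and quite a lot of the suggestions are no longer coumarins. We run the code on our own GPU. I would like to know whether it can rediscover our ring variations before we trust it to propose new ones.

Rewrite every input so that the coumarin core comes at the start of the string. Aligned training pairs often share their first tokens, so a model writing left to right probably learns to copy the beginning and alter what follows. Canonical SMILES often start in a substituent, which protects the part you want varied and exposes your fluorophore to edits. Drawing more samples leaves that bias in place, whereas reordering may raise sampled recall severalfold.

1. Express the core as a substructure query and locate its atoms in each dye.
2. Shuffle the numbering many times with RDKit's RenumberAtoms, writing each version with canonical=False.
3. Compare the core match in each renumbered molecule with _smilesAtomOutputOrder, and keep one string per dye that opens with the core. Merely starting on a core atom is insufficient, because the path can turn into a substituent. If branches always interrupt, take the string that finishes the core soonest.
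4. Feed the opening core tokens to the decoder as though it had already generated them. This needs no retraining and should add a smaller gain. Make sure the prefix neither fixes a substituent nor closes a site you want varied. Skip it if changes to the fluorophore are welcome.
5. Use multinomial sampling at temperature 1.2, dropping partial strings that cannot become valid. Aim for several thousand outputs per dye, since 500 will probably miss reachable scaffolds.
6. Extract Bemis–Murcko scaffolds. For each dye, divide the distinct known scaffolds recovered by the number known, leaving its own out of both counts. Report the mean, with pooled recovery listed separately.

The mechanism is inferred and the evidence is narrow, so try a few dyes first. Compare canonical, randomly rooted, core-first and forced-prefix inputs under sampling and beam search at your intended budget. Proceed if core retention and recall both improve.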